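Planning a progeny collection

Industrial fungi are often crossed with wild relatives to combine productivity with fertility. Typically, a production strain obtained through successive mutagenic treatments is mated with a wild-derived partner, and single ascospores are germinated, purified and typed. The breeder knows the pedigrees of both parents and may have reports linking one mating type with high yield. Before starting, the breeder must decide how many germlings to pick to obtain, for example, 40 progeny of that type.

The size of the collection should follow from the frequency of the wanted type among viable progeny of the actual cross. Meiosis distributes the two alleles equally, but the breeder recovers only spores that germinate and survive purification. Rearrangements and harmful mutations can make these losses unequal, and random sampling does not restore the balance.

Begin with the pedigrees. For wild parents with matching karyotypes, one half is a reasonable default. Where either parent has been mutagenized or is rearranged, estimate the fraction, p, from existing counts of unselected progeny or a pilot of 50–100 isolates. Failing that, budget pessimistically and freeze spare ascospores.

In Trichoderma reesei, expect roughly a quarter MAT1-2 from RutC30 crossed with a CBS999.97 derivative. This guide rests on limited evidence, and spore death is a plausible but unproven cause, so other pairs need their own counts. The same cross shows why yield associations mislead. MAT1-2 is enriched among high secretors relative to its low overall frequency, yet remains a minority even among them.

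To obtain k progeny, an average of k/p isolates must be typed. For about 95% assurance, take the smallest n that satisfies

np − 1.645√(np(1−p)) ≥ k − 0.5.

With k = 40 and p = 0.25, the average is 160 and the assured number is 199. Simply doubling the target would supply only about 20. For a cautious budget, substitute the lower confidence limit of p, so that a limit of 0.20 gives 250. Finally, divide by the establishment rate, which at 80% makes 313 germlings.

Isolation must not add a bias of its own. For T. reesei, spread about 30 ascospores per plate of water agar, on which contaminating conidia barely develop. Incubate at 30°C for at least 48 hours and pick every germling on each plate used. Type the purified isolates against fertile testers of both mating types, and check the observed fraction and its binomial interval against the value used in planning.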